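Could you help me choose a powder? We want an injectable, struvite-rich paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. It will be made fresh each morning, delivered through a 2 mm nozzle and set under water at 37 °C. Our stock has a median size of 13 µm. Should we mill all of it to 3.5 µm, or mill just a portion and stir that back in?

Shelf life is the usual concern with premixed pastes, but yours won't be stored. I'd think harder about making all of one reactant more reactive in a mixture that can give several products. Extra drive often benefits a competing route most. When the peptide lactazole is made with enzymes, running dehydration to completion before ring closure removes one water too many, probably because a normally spared site has time to react.

Your chemistry is different, but you too have a rival product. Struvite needs six crystal waters and dittmarite only one, and the water must come in from the bath. Fine powder probably obstructs it with narrow pores and an early skin. In this paste, milling everything leaves conversion about the same and nearly eliminates struvite in favour of dittmarite. It also more than doubles the injection force.

So mill only a portion. Wet-mill it in ethanol to 3–4 µm, dry it, and combine one part with three parts coarse stock. Expect roughly a third of the coarse paste's injection force, at some cost in struvite. Measure the plateau force through your own nozzle, and keep the lowest fines content that handles acceptably.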